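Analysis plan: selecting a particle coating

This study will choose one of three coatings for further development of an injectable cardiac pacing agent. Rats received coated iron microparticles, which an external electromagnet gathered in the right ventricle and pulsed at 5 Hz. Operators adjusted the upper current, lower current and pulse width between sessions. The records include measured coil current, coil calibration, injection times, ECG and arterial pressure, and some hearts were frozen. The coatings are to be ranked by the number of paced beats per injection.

Coatings will be compared only in runs where the field was fully off for most of each cycle. A modest holding current or a short gap nearly eliminates capture even though particles remain, probably because they cannot loosen and strike the wall again. Pooling all sessions could therefore condemn a good coating for the waveform it happened to receive.

1. We will classify waveforms first, using measured current. Eligible runs will have square pulses near 40 ms, separated by about 160 ms at a zero baseline. Edges of about 20 ms are acceptable. We will confirm that the core leaves negligible residual field. Neither calculated static force nor a high peak-to-baseline ratio will qualify a run.

2. We will verify steady collection, at about 0.2 T and 42 T/m, during injection and for 30–60 seconds afterward. Injections made during pulsing will be reported separately.

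3. We will count arterial pressure beats synchronized with the pulses, since magnetic artifacts make the ECG unreliable.

4. We will rank coatings within eligible runs at comparable dose and peak field, treating the animal as the unit of analysis. Capture that fades within about twenty seconds is expected and will count as successful pacing.

5. We will label any coating without eligible runs as untested. It will be repeated at twice the collection current for 40 ms, followed by zero for 160 ms.

6. We will check the exclusion rule, because it rests on limited evidence and says little about very low baselines or intermediate gaps. During repeat sessions, an excluded waveform that fails will be followed by brief, zero-baseline pulses without reinjection. Recovery will place the fault with the waveform.

7. We will assess washout in unwashed cryosections of hearts frozen before and after pacing with a magnet in place. Retention will remain a secondary outcome, since retained particles do not necessarily pace.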